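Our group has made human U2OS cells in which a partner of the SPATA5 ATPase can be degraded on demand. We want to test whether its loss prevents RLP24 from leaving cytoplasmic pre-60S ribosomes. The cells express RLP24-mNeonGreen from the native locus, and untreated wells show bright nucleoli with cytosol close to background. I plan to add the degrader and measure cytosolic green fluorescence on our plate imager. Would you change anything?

Keep your design. The thing to check before following the substrate is how much of it occupies the cytosol at rest. Where that compartment rivals the nucleolus, as with RPL24C-YFP in Arabidopsis roots, overall brightness can decrease while the bound fraction grows, and a downstream nucleolar reporter such as YFP-NOG1-1 is needed. Your untreated cytosol is near background, so retained RLP24 should show up as a straightforward increase.

Put degrader and vehicle wells on the same plate, verify loss of the target, and collect several time points at fixed, nonsaturating settings. Use a nuclear stain to place a cytosolic ring around each nucleus, leaving a small gap to exclude nuclear light. Calculate the ring's mean intensity minus background, summarize by well, and repeat on separate days. Let variation among vehicle wells determine what counts as a rise. Treat any cytosol-to-nucleus ratio as secondary, since it also responds to nuclear depletion.

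If the cytosol brightens, take that as support for blocked release, and confirm that RLP24 is enriched in cytosolic 60S fractions.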